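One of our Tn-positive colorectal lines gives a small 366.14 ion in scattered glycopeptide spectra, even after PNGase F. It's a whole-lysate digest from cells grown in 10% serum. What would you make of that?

My best bet is a little core 1 (T antigen). The 366.14 ion is Hex-HexNAc, which Tn alone can't produce, and Tn-positive lines often retain some T-synthase activity. The ion doesn't identify the glycan or its source, though.

Residual N-glycans are the next candidate, since PNGase F digestion is rarely complete in a lysate. Serum glycoproteins such as bovine fetuin also carry over and bear core 1. Those two become the favorites if your line completely lacks T-synthase itself (C1GALT1). Losing only its chaperone, COSMC, can leave a little core 1, though that may not hold in every line and needs checking in yours.

The quickest check is to search the existing data against human and bovine sequences together, allowing Tn, T, their sialylated forms and common N-glycans. Human-specific peptides carrying 365.132 Da on serine or threonine support cellular core 1. An N-glycosylation sequon with a large glycan points to incomplete release, so repeat PNGase F on the peptides after inactivating trypsin. Bovine-specific peptides mean carryover, which three PBS washes and a day without serum should reduce.

If the spectra stay ambiguous, run PNA flow cytometry on neuraminidase-treated cells with a Tn co-stain. That also shows whether you have a small T-positive subpopulation or weak expression throughout, though a negative stain doesn't exclude traces.

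Your confident Tn assignments still stand, but check any containing 366, since a co-isolated glycopeptide can contribute a weak peak. If peptide plus GalNAc explains the whole precursor mass, that is the likely reason.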